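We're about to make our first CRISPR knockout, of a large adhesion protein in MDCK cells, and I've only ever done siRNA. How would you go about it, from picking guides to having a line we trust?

I'd electroporate Cas9 ribonucleoprotein, check the pool, and then isolate clones from two independent guides. Allow two to three months.

1. Start with low-passage, mycoplasma-free cells, and confirm that your antibody recognises the dog protein. Your siRNA is a handy control for this.
2. Pick three guides against the dog genome with CRISPOR or CHOPCHOP. Target exons shared by all isoforms in the first half of the coding sequence, preferably with lengths not divisible by three. Avoid the start codon region, since translation can restart downstream, even when the next in-frame ATG is hundreds of bases away. Sequence the sites in your own cells.
3. For each guide, mix about 40 pmol Cas9 with 100 pmol synthetic sgRNA for 15 minutes, then nucleofect 200,000 cells in 20 µl using the supplier's MDCK settings. Without an electroporator, transfect a Cas9-GFP guide plasmid such as PX458 and sort green cells after 48 hours.
4. After three days, amplify about 500 bp around the cut and analyse Sanger traces with ICE or TIDE. Freeze the best two pools, ideally over 50% edited.
5. Sort single cells, or dilute to 0.5 cells per well, into two or three 96-well plates per guide. If an antibody recognises the extracellular domain, sort negative cells about a week after editing. Use collagen coating and change medium gently, because true knockouts may attach poorly. Keep the slow, odd-looking colonies too.
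6. Genotype about 24 clones per guide, keeping those with frameshifts in every allele and no wild-type sequence. Amplicon sequencing resolves mixed traces, and an apparently homozygous result can hide a large deletion.
7. Confirm loss by western blot and immunofluorescence, ideally with antibodies against two regions. Look for shorter products, as large proteins often tolerate exon skipping. qPCR alone won't do, since mutant transcripts can persist. Include a long exposure, because a faint band at apparently full size may be slightly truncated protein. If one remains, choose another clone, or check whether it disappears in a two-guide gene deletion that lacks the transcript before calling it background.
8. Freeze three knockout clones early, along with several mock-edited clones, because MDCK clones vary considerably. Confirm the phenotype across both guides and, if feasible, by re-expression.

If only in-frame edits survive, the protein may be needed for growth, and inducible CRISPRi is the better route.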